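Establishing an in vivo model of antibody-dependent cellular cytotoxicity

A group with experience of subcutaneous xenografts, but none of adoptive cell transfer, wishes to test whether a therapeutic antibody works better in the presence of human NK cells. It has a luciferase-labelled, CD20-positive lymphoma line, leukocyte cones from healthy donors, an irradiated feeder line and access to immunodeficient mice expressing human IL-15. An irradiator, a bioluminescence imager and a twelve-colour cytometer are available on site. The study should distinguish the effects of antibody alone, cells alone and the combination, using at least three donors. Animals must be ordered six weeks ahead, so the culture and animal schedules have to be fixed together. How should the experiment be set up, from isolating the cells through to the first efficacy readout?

Use a disseminated lymphoma model with four arms: vehicle, antibody, NK cells and the combination. Run each donor as a separate cohort containing all four, with about five mice per arm, refined by pilot variance.

1. Before ordering the main cohorts, isolate NK cells by density gradient and negative selection. Expand with 100 Gy irradiated feeders and 100 to 200 IU/ml IL-2, restimulating on day 7. Confirm antibody-dependent killing in vitro, record CD16 V158F genotype and bank starting cells, so animal dates never depend on a fresh cone.
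2. Pilot tumour take, NK persistence and antibody dose, and check each donor's tolerability against irradiation-only controls. Choose a partially effective dose, trying 1, 10 and 100 µg, because mouse macrophages also clear antibody-coated cells and can mask the NK contribution.
3. Order mice to arrive by day minus 10, aged six to eight weeks. Thaw and start expansions on day minus 11.
4. On day minus 1, weigh and irradiate, starting at 0.9 Gy for the more sensitive NOG-IL-15 mice or 1.5 Gy for NSG-IL-15. Omit irradiation if pilot persistence is adequate without it.
5. On day 0, inject the lymphoma intravenously, typically 100,000 cells for a Raji-like line.
6. On day 1, wash the NK cells and reseed without any cytokines, allowing surplus for losses. Cells taken straight from expansion can cause acute, donor-dependent weight loss in these hosts. Resting may not help in every system, so compare weights, persistence and killing with unrested cells in the pilot.
7. On day 3, image and randomise by signal. Give 5 to 10 million washed NK cells intravenously in 200 µl PBS, requiring over 85% viability, under 1% T cells and retained CD16. Give antibody intraperitoneally, then weekly, with isotype control in the other arms. No cytokine injections are needed.
8. Image twice weekly, ten minutes after 150 mg/kg luciferin, and count blood NK cells weekly. Weigh and inspect daily, especially 24 to 48 hours after transfer, with hindlimb paralysis among the approved endpoints.
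9. Take the first efficacy readout around day 14, analysing log flux for an antibody by NK interaction, with donor as a block.

Practise tail vein injections beforehand, since missed doses add considerable variance. Subcutaneous tumours are a familiar fallback, although NK cells infiltrate them poorly. An Fc-silent antibody arm would confirm that any benefit is Fc-dependent.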